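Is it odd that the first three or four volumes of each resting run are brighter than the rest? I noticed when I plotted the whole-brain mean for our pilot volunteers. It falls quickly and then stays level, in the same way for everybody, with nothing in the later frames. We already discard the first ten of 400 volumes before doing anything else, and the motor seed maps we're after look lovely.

That's entirely normal. The tissue starts out fully magnetised, so the first images are brighter, and it takes a few repetitions for excitation and T1 recovery to settle into a steady state. A quick fall to a level signal, the same in everybody, is just what that looks like. Many scanners hide it by running dummy scans before saving any data, whereas yours evidently saves at least some of those early volumes.

Discarding ten comfortably covers the three or four affected, and doing it first keeps them out of your motion correction, filtering and correlations. Just make sure any separately recorded timings, such as pulse or breathing traces, are trimmed to match the remaining 390 volumes. If you later shorten the repetition time substantially, look at the same plot again, since settling can take more volumes.

For the methods, you can say that the first ten volumes were discarded to allow magnetisation to reach steady state. Otherwise, carry on with your seed maps as you are.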